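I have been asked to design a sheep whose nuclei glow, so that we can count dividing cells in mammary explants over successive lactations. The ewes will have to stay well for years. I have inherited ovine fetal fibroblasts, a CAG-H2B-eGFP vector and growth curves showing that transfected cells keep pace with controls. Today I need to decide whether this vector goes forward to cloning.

Those curves cannot clear it. In pigs, strong CAG-H2B-eGFP can pass cell and newborn checks, yet severe neurodegeneration follows at three to five months, probably from overexpression. I will instead put an internal ribosome entry site and H2B-eGFP, with no promoter, into the 3′ untranslated region of one ACTB allele. In pigs that gives roughly half the brightness, ample signal and healthy breeders. I cannot assume either outcome in sheep, so I will check mammary fluorescence and follow gait into adulthood in founders and lambs before building a flock.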